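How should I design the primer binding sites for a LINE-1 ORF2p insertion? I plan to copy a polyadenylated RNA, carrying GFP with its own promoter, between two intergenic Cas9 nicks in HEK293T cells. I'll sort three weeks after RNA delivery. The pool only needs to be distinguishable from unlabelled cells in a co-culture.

Best answer: Leftover RNA might seem a source of false positives, but it will be long gone after three weeks.

You are relying on base pairing to tell an enzyme where to begin, and an enzyme with a favourite site of its own can overrule that. ORF2p apparently starts on the poly(A) tail at times, so a 13 nt first-strand site can leave about half of those junctions faulty. People who need exact joins use about 30 nt.

That may well happen in your cells, but the payload still expresses, and you only ask whether a cell is green. Ordinary short sites will do. Use 13 nt for the first strand and 17 nt for the second, sort the green cells, and set up your co-culture.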